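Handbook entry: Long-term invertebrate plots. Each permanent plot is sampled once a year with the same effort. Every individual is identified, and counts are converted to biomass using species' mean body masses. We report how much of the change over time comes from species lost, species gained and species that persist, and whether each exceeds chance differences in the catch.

1. Randomly split each sample's individuals into halves A and B. This isolates noise, whereas shuffling pooled years builds real decline into the baseline.
2. Partition A against B, and B against A, into lost, gained and shared-species biomass. No time separates them, so this is lag zero.
3. Compare years using those same halves, A with A and B with B, because whole samples miss fewer species.
4. Regress each component on lag, controls included. Departures from lag zero indicate change.
5. Check against any field replicates, since validation is limited and clumping can make halves understate noise.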